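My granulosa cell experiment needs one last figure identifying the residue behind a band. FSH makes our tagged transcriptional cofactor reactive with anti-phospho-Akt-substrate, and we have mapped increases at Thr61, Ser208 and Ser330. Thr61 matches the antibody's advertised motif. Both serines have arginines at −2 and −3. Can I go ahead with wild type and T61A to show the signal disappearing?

Build the triple mutant too, because T61A will probably keep the band. Akt-substrate antibodies can recognize PKA-type sites without the −5 arginine, so both serines may contribute.

Blot wild type, singles and combinations with and without FSH. Normalize to recovered cofactor, then divide each mutant's increase by the wild-type increase. Combine substitutions until induction reaches background, and check that the protein still functions. Persistence in T61A would not exclude Thr61 phosphorylation. The evidence for this prediction is limited and qualitative, so let these blots establish how much remains.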